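Being late and being unable look alike until one has waited long enough. I met this twice in today's reading.

Certain cancer lines appear resistant to an inhibitor of the enzyme MTAP on day six, when a sensitive reference already responds. By day twelve they are very sensitive too. Possibly they buy time by making extra enzyme.

Methane-producing microbes given hexadecane made with heavy carbon can lag weeks behind those given the ordinary kind, and nobody knows why. Harvested on the normal date, they may yield too little labelled DNA to identify the consumers.

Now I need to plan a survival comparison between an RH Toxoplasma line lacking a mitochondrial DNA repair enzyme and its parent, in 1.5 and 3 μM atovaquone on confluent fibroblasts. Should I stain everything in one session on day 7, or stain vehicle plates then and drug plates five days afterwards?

My vehicle wells are the prompt reference, and a single session would impose their pace on the drugged parasites. I could write off survivors as killed. Unlike the methane bottles, though, my treated strains should share a harvest date.

So I will use two sessions. Repair mutants can endure atovaquone with no plaques to show after a week. The drug goes on after 4–5 hours of invasion and stays. I will check spare wells for healthy vacuoles on days 5 and 7, fix the treated plates at about day 12, and count even small plaques against each strain's vehicle count.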